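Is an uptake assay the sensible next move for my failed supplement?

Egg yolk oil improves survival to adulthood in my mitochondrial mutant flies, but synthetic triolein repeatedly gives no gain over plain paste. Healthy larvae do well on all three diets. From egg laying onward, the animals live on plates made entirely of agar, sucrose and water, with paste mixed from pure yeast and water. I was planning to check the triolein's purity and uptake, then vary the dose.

Best answer: Go ahead and confirm that intact triolein is in the paste and that the larvae take it up. Those checks will tell you whether the negative result reflects the compound or its delivery.

When a natural oil rescues mitochondrial mutants and a synthetic component fails, the base recipe deserves a look. The preservative nipagin can stress mitochondria and may conceal a purified supplement's benefit. Your plates and paste contain no preservative, however, so there is nothing to remove and your plan stands.

Check the stock for identity, purity and oxidation. Use dyed paste to compare feeding, then labeled triolein to follow absorption into tissue outside the gut. Next, try doses below and above the amount of oleate that the yolk oil supplies. Include plain paste and yolk oil in every run, keep healthy larvae alongside to reveal toxicity at higher doses, and treat each plate as one replicate.

If clean triolein is absorbed and still fails across that range, report that it is insufficient alone under your conditions. Then test other yolk components, singly and in combination.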